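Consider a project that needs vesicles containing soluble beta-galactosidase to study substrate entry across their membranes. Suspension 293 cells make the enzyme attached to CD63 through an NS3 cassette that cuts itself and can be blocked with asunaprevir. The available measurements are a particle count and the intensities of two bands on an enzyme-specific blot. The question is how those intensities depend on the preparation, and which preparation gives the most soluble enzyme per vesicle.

A molecule ends up free inside a vesicle if it stays anchored until sorting and is cut afterward. Let S be the amount sorted intact per particle, p the fraction of that cut before isolation, and q the fraction of the remainder cut later. Neglecting passive entry:

Free cargo per particle = S × [p + (1 − p)q].

Inhibiting production and then warming the product tries to maximize S while relying on q. But q is approximately zero, even after 72 hours at 22 or 37°C, for an unproven reason. The expression therefore reduces to S × p. Asunaprevir drives p close to zero, so almost nothing is released, however large S becomes. Without the drug, cleavage appears slow enough that both S and p remain useful. It follows that production should be drug-free.

The procedure follows from these terms.

1. Culture transfected cells serum-free at 37°C for 48 hours without asunaprevir.
2. Include a small 3 µM asunaprevir culture to mark fusion, and an unanchored enzyme culture to verify negligible passive entry.
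3. Isolate at 4°C using differential centrifugation, iodixanol flotation and a PBS wash. Since waiting adds nothing, analyze at once or store at −80°C.
4. Blot cells and vesicles. Call the free band F and the tethered band, roughly 60 kDa heavier, T.
5. Estimate p as F/(F + T), and compare S × p using F per particle. Premature cleavage can shrink S while p looks excellent.
6. Verify enclosure by showing that F withstands proteinase K except in detergent.

To raise a low product, alter production or the linker, for example to a C-terminally cleaving DnaB mini-intein, whose q is also near zero. Delivery into cells lies outside this calculation.

These premises come from representative Cre blots in a single line and indicate direction only. Test q with an aliquot time course, and compare any partial inhibition scheme against drug-free production.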